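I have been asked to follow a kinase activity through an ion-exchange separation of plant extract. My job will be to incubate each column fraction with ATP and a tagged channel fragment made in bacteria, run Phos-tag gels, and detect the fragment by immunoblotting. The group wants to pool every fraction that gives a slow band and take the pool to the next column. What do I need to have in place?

A quick reading could mark every fraction active, including empty ones. Channel fragments can come out of E. coli with phosphate already attached, and mine would carry any such shift into every lane. I will first blot it from a Phos-tag gel with and without alkaline phosphatase. If a slow band drops to the fast position, I will treat the stock and separate it from the enzyme. I cannot count on stripping everything, so each blot gets time-zero and buffer-only reactions. I will pool only fractions that push the shift above those lanes.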